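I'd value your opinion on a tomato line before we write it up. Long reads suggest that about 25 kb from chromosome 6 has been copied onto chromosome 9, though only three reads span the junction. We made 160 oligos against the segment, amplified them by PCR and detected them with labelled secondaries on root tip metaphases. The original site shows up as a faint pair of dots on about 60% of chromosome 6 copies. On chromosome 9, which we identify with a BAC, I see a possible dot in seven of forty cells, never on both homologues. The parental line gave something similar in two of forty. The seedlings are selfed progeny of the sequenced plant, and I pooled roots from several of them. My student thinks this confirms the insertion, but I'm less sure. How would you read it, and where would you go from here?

I share your doubt, as the FISH neither confirms nor excludes the insertion. Seven of forty against two of forty is compatible with chance (two-sided Fisher's p is about 0.15), and cells from the same seedling aren't independent.

If the sequenced plant was hemizygous, its progeny should segregate 1:2:1. At 60% detection, you'd expect a chromosome 9 signal in roughly twenty cells, with three or four showing both homologues. You saw fewer, but your pooled roots could have come largely from noncarriers.

I'd settle it by PCR:

- Check that the three reads are independent molecules with the same breakpoint and long, uniquely mapping chromosome 9 flanks. That would already be good evidence.
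- Amplify and Sanger sequence both junctions from the sequenced plant, with the parental line as the expected negative.
- Genotype about twenty seedlings individually for a junction and the empty site, keeping the plants alive.

Sequenced junctions that segregate are enough to report the insertion, and read depth or ddPCR can confirm the extra copy. If PCR fails, get more long reads before claiming it.

For a figure, compare homozygous carriers with null siblings, one plant per slide, scored blind and requiring dots on both chromatids. Brighten the probe first, because 160 oligos leave little signal to spare. If you use the PCR product directly, denature it with four secondaries labelled at both ends (both flank sequences and their reverse complements) to cover both flanks of each strand. They can pair in solution but should still outshine two, so check that detection improves at the chromosome 6 site.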